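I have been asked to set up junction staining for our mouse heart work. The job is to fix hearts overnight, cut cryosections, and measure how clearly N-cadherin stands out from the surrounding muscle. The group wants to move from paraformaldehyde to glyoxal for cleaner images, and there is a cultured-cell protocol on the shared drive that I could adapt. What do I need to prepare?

First I need to read that protocol's ingredients, because cell recipes often contain acetic acid. With overnight fixation of mouse heart, 0.8% acid in 3% glyoxal reduces N-cadherin signal-to-noise severalfold, roughly to what overnight paraformaldehyde gives. That may not hold for every antibody, but I could lose our entire reason for switching.

I can't judge the fixative by just any bright channel. SERCA2 and myosin give up only about a fifth of their signal-to-noise, so they could look fine beside weak junctions.

Ethanol matters less, costing around 10–30% when it makes up 20% of the mix, but I'll omit it too. Going stronger won't help, since 9% glyoxal with 8% acetic acid stains poorly and shrinks fibers relative to paraformaldehyde.

After perfusion and a night in fixative at 4 °C, I can move the hearts through 15% and 30% sucrose, one night each, and section them. The bottle I'll make up is simply 92.5 mL of PBS plus 7.5 mL of 40% glyoxal.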